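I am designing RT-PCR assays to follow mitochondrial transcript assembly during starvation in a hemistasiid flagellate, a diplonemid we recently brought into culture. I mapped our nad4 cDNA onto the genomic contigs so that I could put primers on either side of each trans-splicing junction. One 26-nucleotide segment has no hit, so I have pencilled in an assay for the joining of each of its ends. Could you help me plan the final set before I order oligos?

First establish whether both junctions exist. Your segment may belong to its neighbours, hidden from the aligner by clustered A-to-I and C-to-U edits.

Take about 40 genomic bases beyond each neighbouring match, on the side facing the gap and in transcript orientation. Continue both alignments ungapped, permitting only DNA A against cDNA G and DNA C against cDNA T as mismatches. If they close the gap, design one assay for the single junction, with primers outside the edited cluster. If not, search contigs and raw reads equally tolerantly, and postpone those two assays.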